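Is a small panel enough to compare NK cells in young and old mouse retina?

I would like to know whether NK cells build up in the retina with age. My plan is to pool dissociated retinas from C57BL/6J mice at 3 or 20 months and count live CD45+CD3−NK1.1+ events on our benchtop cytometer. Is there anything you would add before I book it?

Most retinal CD45+ cells are microglia, and nothing in your gate excludes them. In symptomatic SOD1-G93A spinal cord, microglia and other myeloid cells stain for NK1.1 more often than in wildtype, though that may depend on the panel and labs disagree. Whether ageing retina does likewise is something to test. Backgate both ages onto CD45, CX3CR1 and F4/80, then remove any microglia and macrophages. Avoid a CD11b-only dump, which takes mature NK cells too. Add CX3CR1, F4/80 and NKp46 before booking, and count the NKp46-positive cells that remain.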